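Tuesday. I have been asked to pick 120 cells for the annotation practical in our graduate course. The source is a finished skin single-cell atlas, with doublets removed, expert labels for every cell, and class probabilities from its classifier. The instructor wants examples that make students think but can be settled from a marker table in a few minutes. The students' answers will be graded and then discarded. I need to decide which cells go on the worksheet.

Most people would rank the cells by classifier uncertainty and take some from moderately high up, perhaps around the 75th percentile. That should leave out both the giveaways and the baffling cases. Is there any reason for me to do otherwise?

There would be if these answers were going to train a model. For that job, a band at that height tends to perform below a random draw on cleaned data, possibly because it misses the hardest boundaries and narrows coverage too. I would then deal with artifacts separately and request labels for the most uncertain cells.

But the answers are discarded after grading. No model learns from them, so leaving out the hardest cells cannot weaken one. Moderate difficulty is simply what the instructor ordered.

I will take the 120 cells from around that percentile, make sure several skin cell types appear, and use the expert labels as the answer key. Since a model's hesitation is only a rough guide to a student's, I will try a handful with the marker table before sending the worksheet over.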